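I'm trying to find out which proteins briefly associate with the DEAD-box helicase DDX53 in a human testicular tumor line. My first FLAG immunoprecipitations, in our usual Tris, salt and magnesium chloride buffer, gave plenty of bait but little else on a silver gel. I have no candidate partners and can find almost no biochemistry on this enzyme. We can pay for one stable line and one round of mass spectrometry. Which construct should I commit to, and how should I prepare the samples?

Commit to full-length wild type. The motif II E→Q substitution is tempting because it traps Vasa complexes, but in another helicase it can weaken protein binding while still clamping RNA.

Partners may be leaving as your bait turns over ATP. Hydrolysis needs magnesium, so try stopping it at lysis. Use 30 mM HEPES-KOH pH 7.3, 150 mM potassium acetate, 1 mM EDTA, 5 mM DTT, 0.1% NP-40 and protease inhibitors, adding no magnesium or ATP. Check that your FLAG resin tolerates DTT. Bind for one hour at 4°C and wash three times in that buffer.

Pilot this beside 5 mM magnesium acetate replacing EDTA, and magnesium plus ATP or AMP-PNP. Compare silver-stained bands absent from untagged controls, allowing for bait recovery. The pilot matters because evidence for chelation is thin, and metal-dependent complexes need their magnesium.

Submit samples both with and without nucleotide, since it recruits some partners and displaces others. Confirm hits by reciprocal immunoprecipitation of endogenous proteins and pull-downs with purified DDX53.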